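**Checking free F1 before diagnosing an ATP synthase assembly defect**

Whenever you judge ATP synthase (Complex V) assembly on native gels, consider that the method may create the subassembly you are scoring. On blue-native PAGE, part of the enzyme can run as a separate F1 band. This happens in some 0.5% dodecyl maltoside extracts of frozen mammalian material, including HeLa S3 cells. If the method released that F1, reading it as an assembly intermediate would underestimate assembly.

**Why it happens**

Coomassie G-250 probably detaches some F1 from Fo. On dye-free clear-native gels, mouse liver mitochondria give active holoenzyme with no detectable F1. The dye is not established as the reason for this difference, since the material, loading mix and cathode buffer also differ. Running one extract both ways will settle whether the method matters for your sample.

**What to do**

1. Split an extract that shows free F1, and run blue-native and high-resolution clear-native PAGE side by side.
2. Copy the whole clear-native method before varying its parts. Omit Coomassie and use a clear-native cathode buffer containing mixed anionic and neutral detergents. Add one-tenth volume each of 50% glycerol and 0.1% Ponceau S to the sample. Load 5–10 µg of protein, the same amount for both methods, on a 3–12% gradient gel with a 3% stacking gel.
3. Blot both gels for the F1 subunit ATP5A, since an antibody against Fo cannot detect free F1.
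4. Compare F1 relative to holoenzyme on each blot. A smaller share of F1 on clear-native PAGE points to a blue-native artefact, without identifying the ingredient responsible. A similar share on both points to the sample itself, or to its freezing and extraction.

**How far this reaches**

Don't assume that the effect carries over to patient samples, fresh material or digitonin extracts, and check first in those. Nor should you assume that every F1 band is a dye artefact. A549 cells lacking mitochondrial DNA show a very faint ATPase band, presumably free F1, even without dye.

**When blue-native PAGE is still right**

Blue-native PAGE works for immunoblotting Complexes I–IV and resolving digitonin-extracted respiratory supercomplexes.

**The decision**

If your conclusion rests on free F1, run the same extract both ways before reporting an assembly defect. If the band depends on blue-native conditions, try clear-native PAGE first for your assembly measurements.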